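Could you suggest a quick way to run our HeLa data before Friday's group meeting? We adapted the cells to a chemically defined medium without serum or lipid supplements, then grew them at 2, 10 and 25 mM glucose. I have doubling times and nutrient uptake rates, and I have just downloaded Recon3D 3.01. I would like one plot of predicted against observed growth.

A quick plot would show either growth subsidised by a default triglyceride source or, with sinks closed, zero everywhere. This release cannot synthesise the generic acyl groups its phospholipids require.

Close sinks and demands, and allow uptake only of your medium and oxygen. In the cytosol, add palmitoyl-CoA + stearoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, treating those proportions as assumed. Link Rtotal-CoA reversibly to both Rtotal2-CoA and Rtotal3-CoA. Check that every donor can be made, avoiding the linoleate isomer. Plot once the model grows on your medium and produces no ATP or carbon without uptake.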